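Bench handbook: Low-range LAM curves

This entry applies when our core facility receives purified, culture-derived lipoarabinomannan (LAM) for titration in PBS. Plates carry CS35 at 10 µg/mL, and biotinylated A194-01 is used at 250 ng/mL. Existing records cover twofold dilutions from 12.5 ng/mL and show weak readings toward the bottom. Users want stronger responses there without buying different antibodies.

Both antibodies recognize arabinan termini, where esters such as succinate probably block many sites.

1. Expose one aliquot to 0.25 N NaOH at 37 °C, starting with two hours, to cleave esters while sparing the sugar backbone.
2. Neutralize and desalt it to protect the antibodies.
3. Retain antibody capture, because the lost anchor lipids matter for sticking to plastic but cost nothing overall in this sandwich.
4. Titrate beside carbohydrate-matched native LAM, expecting a plateau at around 8- to 10-fold lower concentration. This check matters because the evidence covers only this pair in buffer.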